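The synapsin promoter is a genetic switch meant to confine a delivered gene's activity to neurons. In the newborn gerbil's inner ear, however, it can also turn on in most inner hair cells, possibly because the local dose is high. Conventional thin sections catch few of those cells, so the targeting looks precise.

Markers for mouse pancreatic stellate cells, which make scar tissue, have a similar blind spot. Mesothelial cells from the organ's surface carry them too and can accompany stellate cells through isolation, so a mixture passes as pure. In both cases, a label seems exclusive because its other bearers were scarcely examined.

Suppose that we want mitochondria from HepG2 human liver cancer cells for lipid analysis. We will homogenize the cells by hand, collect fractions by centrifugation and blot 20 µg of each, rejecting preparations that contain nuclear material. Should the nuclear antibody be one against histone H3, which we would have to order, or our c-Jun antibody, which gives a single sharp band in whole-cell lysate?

Either choice makes one label the sole evidence of where material came from, and any overlooked source of that label will be counted as the expected one. Here c-Jun corresponds to the promoter, nuclei to the neurons, and mitochondria to the unexamined hair cells. The resemblance is one of inference, with no shared mechanism implied. A sharp band in lysate offers no reassurance, because lysis mixes every compartment. And whereas the pancreatic markers flatter a dirty sample, a shared contaminant marker would condemn a clean one.

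Order the H3 antibody. Both c-Jun and its relative Jun-D are known to reside in HepG2 mitochondria, so their bands cannot establish nuclear contamination. H3, a structural part of chromosomes, can. Load equal protein and confirm a strong H3 band in the nuclear lane. Accept mitochondria when their own marker, VDAC1, is enriched, cytosolic tubulin is faint, and H3 is absent or barely visible on a long exposure. If H3 is obvious, repeat the low-speed spin or homogenize more gently.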